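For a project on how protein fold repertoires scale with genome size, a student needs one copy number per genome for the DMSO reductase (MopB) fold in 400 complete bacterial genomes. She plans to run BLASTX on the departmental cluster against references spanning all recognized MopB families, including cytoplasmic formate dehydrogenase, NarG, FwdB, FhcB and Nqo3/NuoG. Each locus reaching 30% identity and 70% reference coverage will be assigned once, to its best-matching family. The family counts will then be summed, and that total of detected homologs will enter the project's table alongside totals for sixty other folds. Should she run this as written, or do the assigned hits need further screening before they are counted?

The total would mislead if a counted locus did not encode the MopB fold, so the issue is what else could pass these filters. The reference list includes proteins that lack the usual catalytic activity. Nqo3/NuoG has no molybdenum cofactor, and FhcB is likewise a noncatalytic relative. They would inflate a count of molybdoenzymes, but they are legitimate members of a fold census. Screening for cofactor ligands or operon context would therefore discard true positives.

Misassignment between families is likely near 30% identity, where a best match is weak evidence of substrate. Yet calling a formate dehydrogenase a nitrate reductase only moves one count between columns that are then added together. Assigning each locus once also prevents overlapping references from multiplying it.

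A stronger rival is a match through accessory domains. NuoG and some formate dehydrogenases share N-terminal iron-sulfur modules with proteins such as FeFe hydrogenases, which have no MopB fold. Those modules, however, generally make up about a third or less of a full-length reference. An alignment covering 70% must extend well into the MopB region, so the coverage rule already handles this. Chance matches at that identity over hundreds of residues are not a realistic source of counts.

Errors in the other direction remain possible, since very divergent or fragmented members can miss the cutoffs. References spanning all recognized families reduce that loss, and complete genomes remove most of the problem of assembly breaks. The quantity being tabulated is explicitly detected homologs, and further screening of accepted hits could not recover undetected ones anyway.

The search should go ahead as written, with the summed family counts entered in the table and no further screening of assigned hits. I am confident that loci meeting these criteria represent the MopB fold, whatever their catalytic function.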